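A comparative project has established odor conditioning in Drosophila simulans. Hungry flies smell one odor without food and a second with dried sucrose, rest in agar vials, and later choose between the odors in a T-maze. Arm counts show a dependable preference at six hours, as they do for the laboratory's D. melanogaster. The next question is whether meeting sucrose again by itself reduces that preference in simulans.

Begin with what produces the counts. If R flies choose the rewarded odor and U choose the other, the index is (R − U)/(R + U). Roughly, this is learned approach plus innate odor bias. Swapping the rewarded odor reverses the bias, so the mean of two reciprocal sets estimates learned approach and forms one replicate.

Time and handling also affect approach. Matching both gives the quantity we want:

Loss = mean index after plain paper − mean index after sucrose.

This subtraction measures what sugar does only in the setting where it is offered. In melanogaster, sucrose in housing vials lowers approach, while sucrose in maze tubes or with a novel odor leaves it intact. Simply repeating the maze's sugar step can therefore give zero loss in a susceptible animal. Vials work even after training in vials, so a change from the training context is not the explanation. The cause is unknown, which means we must copy the effective setting closely.

The procedure follows from these constraints.

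1. House flies in 25 ml vials with 3 ml of 1% agar and filter paper, at about 23°C and 60% humidity.
2. Three hours after training, tip them into matching vials lined with dried sucrose paper or plain paper for five minutes. Add no odor, and alternate handling order between runs.
3. Return them to sugar-free agar and test at six hours, collecting at least ten replicates per condition. The plain-paper group must still remember.
4. Since approach also depends on hunger, include five minutes of ordinary food and, separately, sucrose three hours before training. Neither should reduce the index.

The evidence comes from one laboratory and may not extend to simulans, so run melanogaster alongside as a positive control. A loss in either species indicates reduced expression, since choices cannot demonstrate erasure.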